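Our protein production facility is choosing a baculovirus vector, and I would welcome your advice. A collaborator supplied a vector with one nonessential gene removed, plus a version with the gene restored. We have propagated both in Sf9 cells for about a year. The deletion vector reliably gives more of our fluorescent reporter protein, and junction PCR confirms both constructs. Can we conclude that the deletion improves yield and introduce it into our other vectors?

First test whether the restored vector really matches the mutant elsewhere. Junction PCR cannot see changes acquired before shipping or during your year of passage. Supposedly matched viruses can differ by a dozen or more protein-altering mutations, although that estimate rests on sparse herpesvirus evidence. Sequence both working stocks in full, map the reads to one reference, and compare variants and their frequencies, including large deletions. Adopt the edit if it is the only difference. If others appear, derive both vectors afresh from one bacmid clone, sequence them and remeasure yield.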